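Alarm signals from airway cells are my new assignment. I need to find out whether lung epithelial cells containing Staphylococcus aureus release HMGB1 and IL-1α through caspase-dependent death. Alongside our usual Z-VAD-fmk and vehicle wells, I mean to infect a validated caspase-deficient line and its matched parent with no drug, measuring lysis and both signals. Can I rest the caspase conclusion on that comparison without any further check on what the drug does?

Yes. If the deficient cells die less in a matched, drug-free infection, that is independent evidence that the missing caspases are needed. Nothing Z-VAD-fmk does can affect wells that never receive it. I can't know beforehand whether they will die less, but this is the right experiment to try first.

The drug wells alone couldn't support the claim. Z-VAD-fmk inhibits purified staphopain A, and this S. aureus protease speeds killing in lung epithelial lines and primary tracheal cells. Inhibition during a wild-type infection hasn't been demonstrated, but I couldn't exclude it, even with identical colony counts.

1. I'll seed both lines at equal density and infect them from one suspension, with the usual measurement of bacterial uptake. Each line gets its own uninfected and detergent-lysed controls.

2. I'll collect supernatants from separate wells at two, four, six and ten hours, since one late sample could hide a delay in death.

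3. I'll measure lactate dehydrogenase and calculate percent lysis as 100 × (infected − uninfected) / (detergent-lysed − uninfected).

4. I'll assay HMGB1 and IL-1α in the supernatants and the remaining cells, expressing release as supernatant amount divided by the total. That keeps lower production from looking like lower release.

5. I'll compare the lines across independent infections. If lysis and release both fall, both depend at least partly on those caspases, which fits release from dying cells. If only lysis falls, my claim covers only death. If neither falls, I have no evidence that those caspases are needed, however active they look.

6. I'll describe anything reduced in the inhibitor wells as "Z-VAD-fmk-sensitive".

I'm going ahead with the two lines as the main experiment, and their result will decide whether I write "caspase-dependent".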